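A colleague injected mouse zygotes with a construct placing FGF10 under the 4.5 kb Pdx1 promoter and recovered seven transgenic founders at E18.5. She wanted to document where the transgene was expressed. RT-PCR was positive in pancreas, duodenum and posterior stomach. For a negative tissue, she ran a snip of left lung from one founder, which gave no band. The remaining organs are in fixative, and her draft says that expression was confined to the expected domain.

That snip cannot support the claim. Early lung weakly and briefly expresses Pdx1, and FGF10 apparently preserves the expressing cells, making the activity last. Expect malformed lungs in roughly half of founders, sometimes in just one lobe. She should treat lung as an expected expression site and section all five lobes from all seven animals, recording each separately. She should look for enlargement and widely spaced terminal branches, then run transgene-specific in situ hybridization at several levels, because producing cells may form small clusters. Her negatives should come from nontransgenic littermates.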